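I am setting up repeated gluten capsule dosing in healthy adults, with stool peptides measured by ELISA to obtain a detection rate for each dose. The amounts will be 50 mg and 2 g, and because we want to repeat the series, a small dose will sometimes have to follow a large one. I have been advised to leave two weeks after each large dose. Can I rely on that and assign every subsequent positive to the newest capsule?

Not without checking. Two weeks is a sensible first try, but a sufficient washout has not been established. It does move your next dose beyond the known trouble at about a week, when a minority are still positive after 2 g, occasionally after several negative days. Those positives can be as high as a fresh 50 mg produces, and later excretion has not been ruled out. Build the check into the study as follows.

1. Provide gluten-free meals and begin with 50 mg, so your first estimate for it has no large dose behind it. Test urine alongside stool to help spot dietary lapses.

2. Schedule the full two weeks after each 2 g dose, and do not shorten it because someone's stools have turned negative.

3. Collect every stool, note its time, homogenise it and assay at least two aliquots. Expect on-and-off results even so.

4. Withhold the following dose from some participants, and keep testing all their stools through the window it would have had. Confirm any positive with a fresh aliquot. Make this group as large as you can, because a handful of people can miss an occasional rebound.

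5. Time every positive from all earlier doses. Use provisional windows of half a day to three days for 50 mg and half a day to eight days for 2 g.

6. Wherever a dose's only positives also sit in an earlier dose's window, write "indeterminate, possible carryover", even with negatives between them. Report the rate twice, first treating those cases as detected and then as undetected.

7. Let the withheld group decide the schedule. If it shows confirmed positives, go through those participants' diets and try a gap longer than two weeks. If it shows none, keep the two weeks, credit positives within the new dose's window to that dose, and state how many people the check included.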